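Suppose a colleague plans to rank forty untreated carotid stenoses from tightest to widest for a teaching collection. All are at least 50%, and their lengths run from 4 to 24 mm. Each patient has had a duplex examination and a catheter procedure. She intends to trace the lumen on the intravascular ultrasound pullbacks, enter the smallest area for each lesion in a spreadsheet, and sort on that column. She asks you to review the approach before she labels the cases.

Her approach is sound. The wide spread of lengths would deserve attention if she were ranking by Doppler velocity. In de novo carotid stenoses of at least 50%, longer lesions can show slightly higher velocities, which may make them look tighter than they are. Whether length itself is responsible is unsettled, and results differ between labs, so anyone wanting to correct a velocity grade would first have to check the effect in their own cases.

Her sorting column, however, comes from tracing the lumen on intravascular ultrasound. No velocity enters that number, and a directly measured lumen needs no length correction. She can proceed in the ordinary way.

1. Confirm the image calibration and check that each pullback covers the whole lesion, since an incomplete run could miss the narrowest point.

2. Review the frames through the stenosis and trace the lumen border on the tightest ones, using the same convention for every patient.

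3. Enter the smallest traced area in mm². There is no reason to substitute a circle calculated from an angiographic diameter, which can nearly halve the area.

4. Have a second reader review any unclear borders, especially where a small change would swap neighboring cases.

5. Sort from smallest area to largest, treating differences within measurement error as ties. Label the result as a ranking by minimal lumen area, because percentage stenosis also depends on the size of the reference vessel.

Length and duplex readings can appear on each case card as description. If a long lesion has a faster jet than a short one with the same traced area, the two still share a place in this ranking.

She should sort on the measured areas as planned and label the collection without adjusting for length.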